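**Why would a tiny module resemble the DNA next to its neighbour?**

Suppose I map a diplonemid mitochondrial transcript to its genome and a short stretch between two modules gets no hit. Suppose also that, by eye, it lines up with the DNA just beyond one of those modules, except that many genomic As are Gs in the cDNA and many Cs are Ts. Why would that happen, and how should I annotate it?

**Best answer**

Those are the differences that A-to-I and C-to-U editing leave in cDNA. Diplonemids have dense clusters of both, often close to junctions, and standard aligners penalise every one. Fits like yours are known from Hemistasia phaeocysticola cox1. The likely explanation is that the stretch is the neighbour's own end, disguised by editing, although a very short one could be encoded elsewhere and fit by coincidence.

Carry both neighbours' alignments onward into their flanks, oriented like the transcript. Tolerate those two changes, known DNA variants and up to roughly 50 Ts added to the upstream piece. Do exactly the same with many shuffled flanks.

With only a handful of bases, also seek unspliced precursors. An edited copy lying between the module body and its untrimmed flank favours extension, while its absence tells you nothing.

If the real flank wins clearly, extend the module, and record edits after ruling out variants in the DNA reads. If it doesn't, leave the stretch unassigned and run the same tolerant search over all contigs and raw DNA reads.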